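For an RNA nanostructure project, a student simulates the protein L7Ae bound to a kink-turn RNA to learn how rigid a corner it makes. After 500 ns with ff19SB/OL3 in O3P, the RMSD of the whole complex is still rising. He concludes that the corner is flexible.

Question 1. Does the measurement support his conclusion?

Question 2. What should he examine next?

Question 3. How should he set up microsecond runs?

Answer 1. RMSD rises with both real flexibility and structural decay. Because O3P with ff19SB/OL3 can disorganize bound proteins, his conclusion is premature.

Answer 2. He should separate protein from RNA RMSD and inspect loops, termini and any metal sites. Evidence is limited and compact complexes may survive, so he must look.

Answer 3. He should choose fixed-charge water, running ff19SB/OL3 in OPC alongside ff14SB/OL3 in SPC/E. Interface and kink-turn tertiary contacts need checking from start to finish, since OPC can disrupt such contacts even after 500 stable nanoseconds.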